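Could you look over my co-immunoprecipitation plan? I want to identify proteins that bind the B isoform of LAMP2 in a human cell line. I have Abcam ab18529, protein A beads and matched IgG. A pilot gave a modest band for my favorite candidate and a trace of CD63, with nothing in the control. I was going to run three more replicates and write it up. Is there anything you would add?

Blot your pilot eluate for LAMP2A, using ab18528, before you run any replicates. Although sold for LAMP2B, ab18529 can bring down a good deal of LAMP2A, and that isoform carries CD63 and Alix with it. Your candidate could be arriving the same way. Such an error would recur in every replicate while the IgG lane stayed clean. The evidence for this is qualitative and limited to one human line, so let your own blot decide.

If LAMP2A is there, proceed as follows.

1. Knock out LAMP2A alone by targeting exon 9A.
2. Verify that the lysate still contains LAMP2B and your candidate.
3. Repeat the precipitation in these cells, alongside parental cells and cells lacking LAMP2B.
4. Call the candidate a LAMP2B partner only if it survives the loss of A and vanishes with the loss of B. If removing A abolishes it, its recovery depended on A.

Until then, write that the candidate came down with an anti-LAMP2B antibody that also recovers LAMP2A, and make no claim about a LAMP2B complex.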